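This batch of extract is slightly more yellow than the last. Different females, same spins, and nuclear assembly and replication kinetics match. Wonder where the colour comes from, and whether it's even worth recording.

It's most likely ordinary variation between females, and with assembly and replication matching, you can use the batch as normal.

The yellow probably comes mainly from carotenoids and other pigments that the mother deposits in the egg's lipid and yolk. The amount varies with the frog and her diet. Even with identical spins, you can also collect a little more of the yellow lipid cap when drawing off the cytoplasm. Extract that is yellower but equally clear suggests pigment, whereas a milkier look or more droplets under the microscope suggests lipid.

It's worth one line in the batch record, such as "slightly yellower than previous batch, assembly and replication normal", next to the frog IDs. That gives you something to check against if you ever notice higher fluorescence background with this extract.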